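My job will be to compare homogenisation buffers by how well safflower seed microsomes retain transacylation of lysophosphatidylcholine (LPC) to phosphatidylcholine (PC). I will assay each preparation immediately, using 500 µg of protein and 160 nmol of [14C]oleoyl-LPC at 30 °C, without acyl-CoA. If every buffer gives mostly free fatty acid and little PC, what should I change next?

Decay during storage is the obvious worry, but these membranes will never be stored.

What every tube does share is a lavish amount of reactant, and something helpful in moderation can be counterproductive in bulk. In tissue imaging by mass spectrometry, a little peracetic acid strengthens the salicylate signal, while somewhat more weakens it. My equivalent is LPC at over twenty times safflower's usual 14 nmol/mg. Such an excess can tip the products towards fatty acid, though the evidence is sparse and the reason unknown. I might reject perfectly good buffers.

So I would lower the dose first. I'll measure each preparation's endogenous LPC and add no more than that, probably 5.5–7 nmol per tube. I'll count diacylglycerol along with PC, as its likely downstream product. Since the pools may differ between buffers, I'll also correct each specific activity by the added fraction of total LPC before comparing yields.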